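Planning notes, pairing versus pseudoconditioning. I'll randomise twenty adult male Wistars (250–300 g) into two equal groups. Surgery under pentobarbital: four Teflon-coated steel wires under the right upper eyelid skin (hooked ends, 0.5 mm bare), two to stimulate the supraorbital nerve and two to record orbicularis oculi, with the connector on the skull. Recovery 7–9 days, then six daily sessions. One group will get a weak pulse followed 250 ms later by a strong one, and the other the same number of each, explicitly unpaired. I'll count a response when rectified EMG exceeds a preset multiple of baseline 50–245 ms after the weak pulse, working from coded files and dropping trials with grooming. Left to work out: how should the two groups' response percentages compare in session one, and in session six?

I picture the rat waking with four fine wires under a sore eyelid. Could they damage the nerve or hinder the muscle enough to spoil the comparison? After 7–9 days, the pentobarbital is long gone and swelling should have largely settled. EMG also registers muscle activation even if lid movement is slightly restricted. Serious damage would show as a poor reflex to the strong pulse, and minor damage would affect both groups alike.

In the chamber, the rat feels a weak pulse and blinks reflexively, with that activity largely over before 50 ms. The strong pulse arrives after the window closes, so its artefact cannot count. Repeated strong pulses to the same nerve could sensitise the animal, stretching some reflexes into the window or increasing spontaneous blinks. However, the unpaired rat receives the same stimulation, and these responses would have to fill most trials to conceal learning. A modest background is much likelier. Only the paired rat finds that the weak pulse reliably warns of the strong one, across an interval short enough to learn readily.

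In session one, I therefore expect both groups to be low and fairly close, roughly 15–30% for paired rats and 10–20% for unpaired rats, with any paired advantage emerging late in the session. By session six, I expect the paired group to reach roughly 60–80%, while the unpaired group stays around 10–20% or falls. The exact figures depend on pulse strength and scoring threshold, but that widening gap would indicate associative learning.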